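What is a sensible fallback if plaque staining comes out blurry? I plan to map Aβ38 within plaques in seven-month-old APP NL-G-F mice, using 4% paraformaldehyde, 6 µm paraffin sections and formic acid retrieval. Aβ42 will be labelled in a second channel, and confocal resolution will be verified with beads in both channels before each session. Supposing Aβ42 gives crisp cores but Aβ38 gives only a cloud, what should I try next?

Best answer: Most people would blame the optics, but your bead check covers that. Look instead at the order of operations, in which a specimen is stabilised once and must then survive everything that follows. If some components are insufficiently secured at the start, they can end up displaced while others stay put, and adjusting the later steps is unlikely to restore the original arrangement.

A cloud of Aβ38 around a firm Aβ42 core is what paraformaldehyde and formic acid produce in this line. The rapidly formed plaques are probably not fixed strongly enough. You could easily spend weeks titrating antibody, or decide that Aβ38 naturally occupies a loose outer shell. Citrate autoclaving is a poor escape, because it barely reveals Aβ42 and the Aβ38 stays hazy, which also suggests that the acid is only part of the story.

The thing to change is the fixative, since both Bouin's and Davidson's fluids give solid plaques. Davidson's is 37% formaldehyde, 95% ethanol, glacial acetic acid and water at 2:3:1:3. Perfuse new animals with saline and immerse the brains immediately for one day, starting with about twenty tissue volumes at room temperature. Keep the formic acid, at 98% for four minutes. For a few mice, fix one hemisphere in paraformaldehyde and compare both channels at matched settings. If the cloud appears only on that side, attribute it to preparation and build your map from the Davidson's tissue.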